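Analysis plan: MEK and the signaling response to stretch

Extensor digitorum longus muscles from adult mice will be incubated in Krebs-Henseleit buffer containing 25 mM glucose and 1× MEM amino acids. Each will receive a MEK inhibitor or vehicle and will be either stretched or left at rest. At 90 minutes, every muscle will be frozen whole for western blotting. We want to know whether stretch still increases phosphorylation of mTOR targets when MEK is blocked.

The bath would need changing if we were measuring protein synthesis. In this supplemented buffer, stretch can activate mTOR without detectably increasing amino acid incorporation, so synthesis experiments call for high-glucose DMEM, however good the blots look. Our only endpoint is phosphorylation, for which the buffer is adequate. We will use it as planned.

1. Assign muscles at random to the four combinations of drug and stretch, recording the mouse that supplied each one.
2. Mount them at optimal length, about 13.5 mN passive tension, at 37 °C under 95% O₂/5% CO₂. Preincubate for 30 minutes with inhibitor or vehicle, and renew the bath and its additions every 30 minutes.
3. Apply intermittent 15% stretch for 90 minutes, leaving resting muscles at optimal length, and then freeze the tissue.
4. Blot for p70S6K Thr389, 4E-BP1 Ser64, and both total proteins, with all groups represented on each gel. Check ERK phosphorylation to verify that the inhibitor worked.
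5. Calculate phospho-to-total ratios. Report total 4E-BP1 separately, because a fall in it would inflate its ratio.
6. In additional resting and stretched muscles, confirm that 150 nM rapamycin abolishes both markers' responses. We will not use S6 Ser235/236, S6 Ser240/244, or p70S6K Thr421/Ser424 as mTOR markers, since they still respond under rapamycin.
7. Fit a model with stretch, drug, and their interaction, accounting for muscles from the same mouse. Estimate each stretch effect against resting muscles given the same treatment, with a confidence interval.

That last comparison matters most here. MEK inhibition lowers basal p70S6K phosphorylation, so comparing only the stretched groups could make an intact response look blocked. If stretch raises the markers above the inhibitor-treated baseline, we will conclude that the signaling response persists under MEK inhibition.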